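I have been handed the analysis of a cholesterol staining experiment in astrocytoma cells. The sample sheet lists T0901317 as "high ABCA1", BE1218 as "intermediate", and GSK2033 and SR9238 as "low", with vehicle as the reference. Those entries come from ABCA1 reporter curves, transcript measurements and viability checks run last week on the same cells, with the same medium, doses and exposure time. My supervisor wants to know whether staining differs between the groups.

The step that matters most is confirming where the group names came from, and here they came from ABCA1 measurements under matching conditions. I can use the sheet as written.

I would worry if someone had sorted these liver X receptor ligands by published label or scaffold. BE1218, GSK2033 and SR9238 have all been called inverse agonists, although BE1218 can partially activate an astrocytoma ABCA1 reporter that the other two suppress. In that case I would need responses signed relative to vehicle and scaled to the T0901317 maximum, with coactivator recruitment to LXRβ as support. Last week's work already establishes direction at these doses, and it covers endogenous transcripts and cell health. Another classification would add nothing to this comparison.

I will subtract background, average staining per cell within each well, and compare the listed groups with vehicle, using independent cultures as replicates. I will plot each compound's points within its group and report differences with confidence intervals, describing the result as applying to this line under these conditions.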